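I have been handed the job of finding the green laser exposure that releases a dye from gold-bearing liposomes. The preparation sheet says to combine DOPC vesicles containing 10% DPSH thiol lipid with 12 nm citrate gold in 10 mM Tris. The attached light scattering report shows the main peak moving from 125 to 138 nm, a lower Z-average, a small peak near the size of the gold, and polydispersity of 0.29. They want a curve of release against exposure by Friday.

The curve will only describe gold-bearing liposomes if the gold is on the membrane, and I doubt that it is. A falling Z-average, a broad distribution and a separate small peak suggest two independent populations. The fitted vesicle peak can drift upward in such a mixture, so those 13 nm prove nothing.

The chemistry agrees. DPSH brings a negative phosphate along with its thiol, and in so little salt that repels citrate gold before it can touch sulfur. I would mostly be measuring heating by free colloid. I need positive vesicles before I need the laser.

First, I will measure the zeta potential of bare vesicles in Tris, expecting something near −35 mV.

Second, if it is negative, I will extrude dye-loaded vesicles of DOPC, cationic DOTAP and DPSH at 65:25:10 by mass. They should read close to +40 mV. Temporary acidification could also reverse the charge, but nobody has fixed the lipids, and I would rather spare the cargo a trip to pH 2.

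Third, I will add 100 µL of vesicles at 3 mg/mL to 220 µL of stirring colloid, about 1 mM in gold atoms, and allow two hours at room temperature. That ratio is provisional, so I will vary it and keep the heaviest loading that stays dispersed.

Fourth, I will compare the product with each ingredient alone. I want a Z-average about 15–45 nm above bare vesicles, polydispersity around 0.2 or less, and no gold or aggregate peak. The plasmon should move roughly 10 nm redward after liposome subtraction, and zeta potential should drop toward +15 mV.

Fifth, I will prepare a thiol-free batch, because DOTAP alone can capture gold and these signs do not prove covalent bonding.

Then I can check that the dye is still inside and run the exposure series, alongside unilluminated and gold-free samples.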